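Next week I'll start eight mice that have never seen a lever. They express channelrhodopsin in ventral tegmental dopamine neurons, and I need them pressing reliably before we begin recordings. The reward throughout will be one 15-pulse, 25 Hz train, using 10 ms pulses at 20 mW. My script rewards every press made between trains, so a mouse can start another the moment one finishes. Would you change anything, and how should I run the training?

Keep the script as it is. The time to worry about back-to-back rewards is when you use press rates to compare train lengths. Mice work at similar rates for 4, 8 and 16 pulses at 25 Hz when the lever is live again immediately, whereas a 1 s lockout after each train exposes the differences by reducing pressing for the shorter ones. Not every lab gets the same results, so such a comparison calls for a local check at both 0 and 1 s.

Your mice will only ever receive one train, and your goal is to teach them the action. There are no reward sizes to tell apart. A beginner benefits from a dependable link between pressing and stimulation, and your script provides it.

1. Check light output at the patch cord, and confirm that one press produces one complete train.

2. Let the mice become accustomed to handling, the tether and the chamber, making sure that they can reach the lever freely.

3. Reward every press made between trains, with the lever ready again as soon as stimulation ends. You need neither a waiting period nor a requirement for several presses.

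4. Hold the stimulation settings and session length constant, so that changes across days are easy to interpret.

5. Log every press and plot each animal's rate by session. You want to see it climb and then level off. If there is an inactive lever, record that too, to confirm that responding is directed at the rewarded one.

6. If a mouse isn't learning, make the usual checks of its fiber connection, light delivery and lever switch.

Start next week on the schedule you have written, and move each mouse on to recordings once its pressing is stable.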